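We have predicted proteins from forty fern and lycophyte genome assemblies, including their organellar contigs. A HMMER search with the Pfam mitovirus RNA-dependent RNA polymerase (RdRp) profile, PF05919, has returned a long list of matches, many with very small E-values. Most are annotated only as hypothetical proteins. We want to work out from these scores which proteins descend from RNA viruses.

Start with what a score measures. For protein x, the bit score is approximately log2[P(x | profile) / P(x | background)]. The profile learns whatever its source alignment contains, and PF05919's has included reverse transcriptase (RT) relatives such as maturases. Plants carry many RT relatives, which can therefore beat the background convincingly. Tightening the E-value cannot be trusted to remove them.

The comparison we need is RdRp against RT. Build a tree from the source alignment, identify the groups through members of established function, and, if both occur, build a profile from each. Subtracting the two scores cancels the shared background:

D = S(RdRp) − S(RT) ≈ log2[P(x | RdRp) / P(x | RT)].

Keep proteins with positive D. Score known RdRps and RTs withheld from profile building to decide which near ties should stay unresolved.

Next, exclude strong RT BLAST matches and RT-like PalmScan cores. Require two further supports, such as a PalmScan RdRp core and a BLASTP score above a heuristic 50 bits against a known RdRp. Establishing integration additionally requires host flanking DNA.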